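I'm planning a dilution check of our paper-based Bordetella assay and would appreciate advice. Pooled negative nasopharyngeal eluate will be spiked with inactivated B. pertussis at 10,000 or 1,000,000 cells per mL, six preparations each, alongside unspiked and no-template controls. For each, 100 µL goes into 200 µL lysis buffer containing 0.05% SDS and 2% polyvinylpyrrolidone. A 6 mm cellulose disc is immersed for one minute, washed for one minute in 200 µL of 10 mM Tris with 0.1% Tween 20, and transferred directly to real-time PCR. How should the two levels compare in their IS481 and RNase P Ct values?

I start with what differs between the tubes besides bacterial number. Both levels share the eluate pool, buffers and disc handling, so inhibition and any optical effect of the paper should shift them similarly. Would fractional recovery also cancel? The inputs are 1,000 and 100,000 cells, and even the larger supplies only about 0.4 ng of bacterial DNA. That is far too little to saturate the disc or displace human DNA. At the low end, even 1% recovery gives ten genome equivalents, carrying roughly a thousand or more IS481 copies, so dropout is unlikely.

I also consider DNA leaching during the wash. That could matter over hours, but release from cellulose is slow relative to this one-minute rinse. Both levels should lose a similar fraction, and it would take a twofold difference in recovery to change their separation by one cycle.

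RNase P comes from human material in the common pool, so it should stay constant with small or matched spike volumes.

I expect the 1,000,000 cells/mL preparations to cross threshold for IS481 about 6.6 cycles earlier than the 10,000 cells/mL preparations, or about 7.2 cycles earlier at 90% efficiency. RNase P Ct should be essentially the same at both levels and in unspiked eluate, within roughly a cycle. Unspiked eluate should be IS481-negative, and no-template controls negative for both. The check is sound as planned.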